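Seeing little carbon in a soil's washed mineral fraction, a hasty reader concludes that the minerals held little. In fact, rinsing out the salt used to separate that fraction carries carbon away too, and unequally among soils. A step with an unmeasured exit distorts comparisons, which shows when the recovered amounts are added up against the input.

Exercise.

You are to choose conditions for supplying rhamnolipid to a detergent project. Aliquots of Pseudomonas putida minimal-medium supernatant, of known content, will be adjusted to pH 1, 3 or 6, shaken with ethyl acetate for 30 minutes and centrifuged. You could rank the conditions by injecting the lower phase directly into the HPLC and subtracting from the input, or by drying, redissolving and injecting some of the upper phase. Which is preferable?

Solution. Subtraction assumes that there are only two destinations, just as the soil analyst assumes that only salt leaves in the rinse. Here the extra exit is an interphase between the liquids, which probably consists of proteins and peptides that retain product. Subtraction credits its contents to the solvent. All three conditions would score above 98%, and you might pick one that delivers half the product or less.

Assay the upper phase. Multiply its concentration by its measured volume to obtain the organic mass O, and divide by the starting mass S to obtain recovery. If you also measure the aqueous mass A, then (S − A − O)/S estimates the trapped share. The soil can be left unwashed, but this step has to be tuned, because both excess and insufficient acid cost product. Expect a heavy interphase at pH 1, a moderate one at 6 and a slight one at 3, and use pH 3.0 once the organic recovery confirms it.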